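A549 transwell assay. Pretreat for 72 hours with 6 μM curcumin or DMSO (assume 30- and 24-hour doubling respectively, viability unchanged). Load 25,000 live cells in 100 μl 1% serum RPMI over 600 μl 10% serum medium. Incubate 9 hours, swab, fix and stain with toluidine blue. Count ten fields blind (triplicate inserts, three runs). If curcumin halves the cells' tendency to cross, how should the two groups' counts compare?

The count on the underside depends on how many cells are loaded, what fraction cross, and how much they multiply before fixation. Because curcumin slows growth, a lower count could partly reflect fewer cells instead of reduced migration.

Over the 72-hour pretreatment, controls undergo three doublings and treated cells 2.4, leaving the treated culture with about two-thirds as many cells. Loading 25,000 live cells per insert removes that difference, and unchanged viability gives no reason to expect unequal losses afterwards.

Only growth during the nine-hour incubation remains. At the stated rates, controls increase by 2^(9/24), or about 1.30-fold, and treated cells by 2^(9/30), or about 1.23-fold. The ratio is 0.95, so proliferation alone would lower the treated count by about 5%. This is probably an overestimate, since replating and the 1% serum in the upper chamber tend to slow division. Even complete arrest of the treated cells, with controls growing at full speed, would give a ratio of 0.77, well short of a halving. Nine hours is also short enough that the upper pool of A549 cells is unlikely to be exhausted, so counts should remain roughly proportional to the tendency to cross.

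The curcumin inserts should therefore show about half as many cells as the DMSO inserts, roughly 47–50% of control. For example, 100 cells per control field would correspond to about 47–50 per treated field. The growth difference is too small to alter the reading of reduced migration.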